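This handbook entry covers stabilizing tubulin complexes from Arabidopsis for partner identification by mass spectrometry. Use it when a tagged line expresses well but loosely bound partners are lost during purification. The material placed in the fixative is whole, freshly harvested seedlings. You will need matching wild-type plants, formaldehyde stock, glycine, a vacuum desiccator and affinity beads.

Most people would reach for 1% formaldehyde, and here that is appropriate. The dose causes trouble with purified proteins in solution, which can aggregate or lose their ordered assembly in 10 minutes. Such samples call for 1-10 mM BS³ for an hour at most, or 0.1% formaldehyde for 10-20 minutes. Seedlings are intact tissue, so those restrictions are irrelevant to this procedure.

1. In a fume hood, submerge the seedlings in 1% formaldehyde in amine-free buffer, because amines consume the fixative.
2. Apply vacuum for 10-15 minutes so that the solution enters the tissue's air spaces.
3. Add glycine to 125 mM and infiltrate for another 5 minutes to curb further reaction.
4. Rinse thoroughly, blot and freeze the tissue, so that little free fixative reaches the extract.
5. Grind, extract and capture the tagged complexes, checking recovery by immunoblot because fixation can reduce extraction.
6. Treat wild-type seedlings identically, since they reveal which proteins bind the beads nonspecifically.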